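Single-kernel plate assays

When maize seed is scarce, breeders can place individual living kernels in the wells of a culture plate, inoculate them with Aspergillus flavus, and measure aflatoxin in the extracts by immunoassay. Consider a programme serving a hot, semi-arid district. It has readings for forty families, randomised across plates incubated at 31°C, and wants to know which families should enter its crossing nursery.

Prepare replicated plates of the promising families and checks, and incubate half at 31°C and half at 35°C concurrently. Match moisture, inoculum and duration. Compare families within each temperature, and advance those whose highest mean toxin reading is smallest.

The warmer plates are necessary because resistance depends on the living kernel, whatever vessel holds it. Four extra degrees can erase that resistance while scarcely hindering the fungus, so a family that excels at 31°C may match susceptible grain at 35°C. How commonly this happens is unknown, and further replication at 31°C cannot reveal it.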